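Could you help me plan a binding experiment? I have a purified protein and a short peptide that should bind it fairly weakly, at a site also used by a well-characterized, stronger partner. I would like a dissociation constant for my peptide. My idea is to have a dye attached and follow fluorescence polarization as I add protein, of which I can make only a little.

Put the dye on the stronger partner. Your weak peptide would stay mostly unbound with so little protein, and labeling has been known to make peptides insoluble.

Check that the labeled partner dissolves, measure its Kd, and use enough protein for half-maximal binding. Then titrate in your peptide, unlabeled. This is established for one yeast kinetochore pair, so verify yours: it must produce a sigmoidal decline in polarization while a nonbinding peptide does not. If it does, fit a competition model for an approximate affinity and retain your peptide as the positive control.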